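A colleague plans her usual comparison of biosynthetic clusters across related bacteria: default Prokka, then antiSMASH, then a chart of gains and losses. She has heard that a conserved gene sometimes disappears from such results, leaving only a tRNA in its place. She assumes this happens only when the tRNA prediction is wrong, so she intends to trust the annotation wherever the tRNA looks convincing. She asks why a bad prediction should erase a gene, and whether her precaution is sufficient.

The effect is real, and the reason for it is a definite rule in the software. Unless told otherwise, Prokka excludes coding sequences that overlap a predicted RNA, regardless of strand. antiSMASH then works from the genes that remain.

Whether a particular tRNA is wrong is harder to say. One that faces the opposite way from a conserved gene, has imperfect stems and has more ordinary counterparts elsewhere could well be an artefact. But a genuine tRNA triggers the same exclusion, so her precaution fails. A convincing tRNA is no evidence that the gene has been lost.

The plan should change as follows.

1. Use unannotated assemblies for every strain. This is the essential change, and it extends to reference strains, whose files can contain the same omission.
2. Have antiSMASH predict the genes in each: `antismash --taxon bacteria --genefinding-tool prodigal --output-dir genome1_dna genome1.fna`.
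3. Establish which genes correspond from their protein similarity and their order in the cluster. Add the old locus tags afterwards, using position and strand.
4. Query the assembly with tblastn for every proposed loss before putting it on the chart.
5. To audit the earlier annotations, run their GenBank files through antiSMASH as well, and compare gene coordinates with the DNA-based results, concentrating on predicted RNAs. Identical lists clear that region.
6. Where the lists differ, look for close homologues at the equivalent position in relatives. These justify counting the gene, although a claim that its enzyme works requires a separate test.

She might meet few such overlaps or none, but the rule applies to any bacterium and any cluster, so her choice of organism offers no protection. She should drop the screen on tRNA quality, build the chart from the DNA-based runs, and mark supported, recovered genes as present with a note of the conflict.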